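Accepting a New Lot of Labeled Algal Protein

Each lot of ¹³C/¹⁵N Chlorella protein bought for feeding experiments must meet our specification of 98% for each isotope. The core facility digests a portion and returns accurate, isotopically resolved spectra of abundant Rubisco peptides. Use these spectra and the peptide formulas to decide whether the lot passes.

1. Calculate centroids directly with emass. Editing only the abundances in MATLAB's isotopicdist can shift nearly fully labeled peptides beyond 5 ppm, outweighing instrument error.

2. Test the software yourself, because evidence for that shift is slim. At 100%, expect the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, comfortably within 1 ppm.

3. Fit both enrichments by minimizing scaled intensity RMSE with 1 ppm peak matching, then compare with the specification. Wider tolerances let high enrichment in one element hide a shortfall in the other.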